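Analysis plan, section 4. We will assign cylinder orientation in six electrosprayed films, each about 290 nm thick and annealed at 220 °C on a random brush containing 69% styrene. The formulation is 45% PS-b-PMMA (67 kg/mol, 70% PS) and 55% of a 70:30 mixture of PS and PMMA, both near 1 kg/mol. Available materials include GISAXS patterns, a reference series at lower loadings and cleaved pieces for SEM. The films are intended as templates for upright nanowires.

Over half of each film is very short homopolymer, so the brush that stands neat cylinders upright will probably lay these flat. Such chains are thought to gather at the substrate, favoring PS matrix against the brush for cylinders, but mostly vertical domains for lamellae. Our working prediction is therefore horizontal cylinders throughout. We will track the primary peak q* upward from low loading and score a dominant in-plane reflection near (√3/2)q* as horizontal. Because this expectation rests on limited evidence, every assignment will require a cross-section reaching the substrate.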